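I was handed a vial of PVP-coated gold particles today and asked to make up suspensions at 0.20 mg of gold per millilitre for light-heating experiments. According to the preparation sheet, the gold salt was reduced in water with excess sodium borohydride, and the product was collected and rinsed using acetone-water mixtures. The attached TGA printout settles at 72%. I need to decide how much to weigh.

A residue like this comes from everything the furnace cannot drive off. Borohydride leaves sodium borate behind, acetone can drop it out alongside the gold through rinse after rinse, and heat merely dries it. I should therefore read 72% as the most gold there could be, since relying on it risks weak suspensions. I will have a weighed portion digested in aqua regia, because nitric acid alone will not dissolve gold, and assayed by plasma emission. Then I will use 0.20 mg divided by the measured gold fraction for each millilitre.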